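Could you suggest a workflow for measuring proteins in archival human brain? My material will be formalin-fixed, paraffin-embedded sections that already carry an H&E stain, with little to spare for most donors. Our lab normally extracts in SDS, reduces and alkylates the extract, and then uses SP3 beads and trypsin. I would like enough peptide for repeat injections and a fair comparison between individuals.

Move the bead clean-up ahead of reduction and alkylation. On H&E-stained brain, your normal sequence loses up to four fifths of the peptide, probably because of eosin. Cleaning first recovers about as much as unstained tissue gives, and profiles group by donor instead of by stain.

1. Extract in SDS/Tris.
2. Bind the proteins to SP3 beads in acetonitrile and wash them.
3. Resuspend in digestion buffer and reduce. Start with 10 mM DTT at 50 °C for 45 minutes.
4. Alkylate, starting with 20 mM iodoacetamide at 22 °C for 45 minutes in darkness.
5. Digest with trypsin and assay the peptides.

Rehearse on a plentiful block before using the scarce donors. Divide lysates from matched H&E and unstained sections between the old and new sequences, and compare peptide recovered from equal amounts of tissue. Identification counts cannot settle this, since they stay similar when you inject equal peptide amounts. Once you see the stained sample lagging only under the old sequence, process the collection with clean-up first.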